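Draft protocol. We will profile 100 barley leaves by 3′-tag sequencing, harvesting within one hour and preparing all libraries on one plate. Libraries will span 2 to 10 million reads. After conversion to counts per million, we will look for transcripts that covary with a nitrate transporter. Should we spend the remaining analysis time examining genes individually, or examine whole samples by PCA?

Comments. Time of day would be the usual worry, but the short harvest largely settles it. More troubling is that thousands of measurements share one denominator. A reference that moves differently from the quantity it corrects writes its own movement into the answer. In mouse ears given ultraviolet light on one face, the shaded face loses deep pigment, so using it as the control exaggerates the gain.

Your reference is library size. Two transcripts that both lag behind it could look like partners, while opposing trends could conceal a real partner.

Examine genes individually. In conventional bulk RNA-seq, many counts are not proportional to library size, even with one plate and a clean PCA. For tag sequencing, this is a suspicion to test.

1. Correlate each normalized gene with log library size, using Spearman's method.
2. Keep ordinary scaling if about 95% fall within ±0.2 and your candidates show no trend.
3. Otherwise, regress each gene's log expression on log library size and correlate the residuals, remembering that biology linked to library size goes too.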